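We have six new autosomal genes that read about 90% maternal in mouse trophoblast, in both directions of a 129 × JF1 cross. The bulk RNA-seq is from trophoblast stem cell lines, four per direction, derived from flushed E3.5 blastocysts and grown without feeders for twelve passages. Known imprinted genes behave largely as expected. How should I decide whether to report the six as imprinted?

Maternal bias is ambiguous when trophoblast has been dissected out of the uterus, because attached maternal interface cells contribute transcripts that a bulk decidual reference underrepresents. Your lines came from embryos that had never implanted, so those cells are absent. You can use the standard reciprocal analysis without decidual correction or mapping of the interface.

For each gene, take the JF1 allele share in lines with a JF1 mother and subtract its share in lines with a JF1 father. Shares of 90% and 10% give 0.8, comfortably above a cutoff of 0.4. Test significance with the independent lines as replicates, and adjust for multiple testing.

Use variant-aware alignment, and confirm that informative SNPs within each gene agree. Inspect the lines individually, since a chromosome loss or clonal silencing can skew a single culture.

Report the genes that pass as showing imprinted, maternal expression in trophoblast stem cells. Name the cell type in the claim, because imprinting can vary with lineage and time in culture.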